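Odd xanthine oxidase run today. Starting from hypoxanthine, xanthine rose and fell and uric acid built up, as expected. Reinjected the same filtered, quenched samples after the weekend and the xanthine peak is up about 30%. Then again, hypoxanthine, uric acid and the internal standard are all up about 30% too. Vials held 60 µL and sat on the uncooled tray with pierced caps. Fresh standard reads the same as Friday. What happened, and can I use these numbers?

Your samples almost certainly lost solvent through the pierced caps. A 30% rise means 60 µL shrank to about 46 µL, which is quite plausible over a weekend on an uncooled tray. Leftover enzyme activity couldn't raise the internal standard or all three purines together, and the unchanged fresh standard shows that the instrument is steady.

Yes, you can use the numbers, provided you calculate them as ratios to the internal standard, which corrects for exactly this. Compare each vial's ratios with Friday's, since vials evaporate at different rates. If they agree within your usual precision, typically about 5%, nothing is wrong with the experiment. Report the original run and treat the reinjections as a stability check, rather than extra replicates. Don't use the later raw areas against an external calibration, as they will read about 30% high.

If an individual vial disagrees, keep its Friday value. Uric acid is the likeliest to drift, because it can oxidize or precipitate from acidic samples as they concentrate.

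Next time, swap to unpierced caps after injection and refrigerate the vials, or freeze a separate aliquot straight after quenching. Bring it to room temperature and mix well before injecting.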